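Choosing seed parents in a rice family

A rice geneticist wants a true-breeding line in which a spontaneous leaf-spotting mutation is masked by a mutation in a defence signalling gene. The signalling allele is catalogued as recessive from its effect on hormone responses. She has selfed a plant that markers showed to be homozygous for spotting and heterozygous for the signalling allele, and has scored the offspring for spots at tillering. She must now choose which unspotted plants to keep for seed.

Genotype the unspotted plants, and establish how heterozygotes look before selecting by eye. An allele that is recessive for one trait can be dominant for lesion suppression, possibly because a small drop in a signal keeps it below the threshold for cell death. In Arabidopsis, one copy of the normally recessive sid2 allele prevents atips1 lesions. That example cannot settle the matter in rice, so a direct check is needed.

Grow marker-confirmed heterozygotes beside the original spotted line at the same age and under the same inducing conditions. If the controls spot and the heterozygotes do not, suspect dominant suppression. Test the family's counts against both 3:1 and 1:3, and genotype some spotted plants too.

Under complete recessive suppression, a quarter of the family is unspotted, and all of those plants breed true. Under complete dominant suppression, three quarters are unspotted, but only a third of those breed true. The others produce about one spotted offspring in four. Saving seed only from confirmed double homozygotes gives a stable line in either case.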